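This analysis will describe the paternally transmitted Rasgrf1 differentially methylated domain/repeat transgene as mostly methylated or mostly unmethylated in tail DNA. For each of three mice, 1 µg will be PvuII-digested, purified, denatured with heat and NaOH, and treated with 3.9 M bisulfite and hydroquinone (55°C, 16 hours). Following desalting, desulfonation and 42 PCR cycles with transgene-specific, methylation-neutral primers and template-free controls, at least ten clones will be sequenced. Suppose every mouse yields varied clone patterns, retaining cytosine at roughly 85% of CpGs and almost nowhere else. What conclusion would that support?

This result will be read as showing that the paternally transmitted transgene is mostly methylated in tail DNA, across the sequenced region, in all three mice.

Bisulfite converts unmethylated cytosine to uracil, which is sequenced as thymine, while methylated cytosine is retained. Failed conversion could mimic methylation, but it would also leave cytosines outside CpGs. Their near absence shows that the chemistry worked on the very molecules being scored.

Forty-two cycles could allow a few templates to dominate, but varied clone patterns indicate that multiple original molecules were sampled, and the mice provide three independent preparations. The primers do not select by methylation state. For a mostly unmethylated population to appear 85% methylated, methylated molecules would need an advantage of roughly sixfold or more in every sample, whereas bisulfite PCR bias more often favours unmethylated templates. Ten clones per mouse give only an approximate percentage, but they are adequate for this broad classification.

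With clean template-free controls, we will report the transgene as mostly methylated, showing each mouse's clone map, CpG methylation percentage and non-CpG conversion rate.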